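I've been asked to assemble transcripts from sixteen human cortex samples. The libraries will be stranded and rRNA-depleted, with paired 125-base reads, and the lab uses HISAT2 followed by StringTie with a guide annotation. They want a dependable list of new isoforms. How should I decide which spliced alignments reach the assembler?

Many of these reads will have several nearly correct homes. A best-score search can stitch two such homes together to dispose of a mismatch, and will do so consistently.

My intronic reads carry plenty of repeats, so I'd be handing StringTie imaginary gaps and getting extra isoforms back.

HISAT2's repeat-to-repeat introns can pass motif, overhang and recurrence filters, so I need a test of the flanks themselves. I'll run EASTR on each sample and on the guide, letting it compare the 100 bases around each splice site and count genomic copies of the similar segments. Then I'll remove flagged alignments and assemble both versions. Unannotated introns should fall, perhaps by a twentieth to a fifth, with hardly any reference transcripts lost. I'll examine losses in tandem gene families before passing on the filtered list.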